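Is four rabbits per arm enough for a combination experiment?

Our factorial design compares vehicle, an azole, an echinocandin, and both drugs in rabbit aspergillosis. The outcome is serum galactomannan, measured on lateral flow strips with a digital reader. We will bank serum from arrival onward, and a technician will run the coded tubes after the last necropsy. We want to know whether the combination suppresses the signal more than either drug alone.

What stands out is that your arrival samples will go unread until every rabbit is dead. Some rabbits are strongly galactomannan-positive before infection and remain so, and strips detect the same antigen as the ELISA. Two such rabbits in the combination arm could hide a benefit or suggest antagonism. Removing them would halve the arm, and subtraction cannot recover changes hidden near the reader's ceiling.

Before debating power, make sure all four will be interpretable.

Run strips during acclimatization, ahead of catheter placement. Fix an eligibility limit beforehand, starting from your kit's clinical threshold, commonly 0.5, and checking it against uninfected rabbits. Rebleed positives and replace those that stay positive. Test again in the 24 hours before inoculation, and randomize only with those readings in hand. Any positives should prompt testing of feed, bedding, fluids, and antibiotics.

For reserves, divide the number needed by the fraction passing. If a third fail, filling 16 places takes 24 rabbits on average. Little is known about the frequency or cause, and screening has not been formally evaluated, so let your first delivery guide the order.

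Your technician can still batch the coded samples taken before dosing, every day or two afterward, and at euthanasia. Rabbits that first become positive after inoculation stay in. Should a baseline-positive rabbit be dosed accidentally, retain its pharmacokinetics, remove its antigen data without knowing its arm, and report removals per arm.

For exposure-response work, add dose levels and verify that the reader is quantitative over your range. Estimate exposure, final index, and area under the index curve with a linked pharmacokinetic-pharmacodynamic model. For each drug alone, fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, exposure X, half-maximal exposure X50, and slope H. Select X by dose fractionation and benchmark against a licensed drug at human exposures.

Verify that vehicle readings climb from a low start, review baselines and lungs before declaring failures, and show the analysis with and without exclusions.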